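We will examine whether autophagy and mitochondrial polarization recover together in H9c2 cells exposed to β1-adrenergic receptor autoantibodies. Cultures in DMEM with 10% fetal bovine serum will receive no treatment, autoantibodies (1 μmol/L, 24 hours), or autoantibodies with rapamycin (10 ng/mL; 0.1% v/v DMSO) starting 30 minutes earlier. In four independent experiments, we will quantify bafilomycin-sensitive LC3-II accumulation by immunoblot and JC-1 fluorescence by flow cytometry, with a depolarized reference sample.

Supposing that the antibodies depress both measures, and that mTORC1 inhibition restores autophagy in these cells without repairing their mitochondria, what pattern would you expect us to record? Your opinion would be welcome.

The rapamycin arm differs from the antibody arm in two ways, since it also receives DMSO, so it is worth asking whether the solvent could produce the rescue. DMSO can alter autophagy, but substantial effects generally need concentrations approaching a percent or more. To mislead you, 0.1% would have to reverse much of the antibody effect by itself, which is unlikely. Your rapamycin, at about 11 nmol/L, is well within the range that inhibits mTORC1. Matching DMSO across the arms is easy and sensible, but I would not expect it to change the pattern.

I also considered whether the flux assay could disturb the mitochondrial measurement. Bafilomycin can affect mitochondrial potential, particularly at high doses or with long exposure, and could then mask a recovery. A pulse over the last two to four hours, confined to the wells used for blotting, leaves the JC-1 cells unaffected. The paired wells with and without bafilomycin also distinguish increased autophagosome formation from blocked degradation, which LC3-II abundance alone cannot do.

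Under your suppositions, I would expect the two measures to separate. Untreated cells should show clear LC3-II accumulation with bafilomycin and a high JC-1 red-to-green ratio. Antibody-treated cells should show a smaller LC3-II increment and a lower ratio, with more cells in the low-red population. With rapamycin, the increment should return toward the untreated value, or somewhat exceed it, while the JC-1 ratio stays close to that with antibodies alone. Both antibody groups will probably remain above the fully depolarized reference. You would therefore record recovery of autophagic flux without recovery of polarization, indicating that restoring flux is not sufficient to restore mitochondrial potential within 24 hours.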